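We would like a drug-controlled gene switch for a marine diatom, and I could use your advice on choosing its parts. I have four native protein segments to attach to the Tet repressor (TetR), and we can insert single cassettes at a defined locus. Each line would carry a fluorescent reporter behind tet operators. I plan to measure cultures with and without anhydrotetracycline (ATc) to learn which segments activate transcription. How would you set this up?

Build a fifth line expressing TetR alone, single-copy, with the same locus, promoter and reporter. In Plasmodium berghei blood stages, bare TetR can give about as much signal as a fusion that ATc silences. Because the drug releases the whole protein, silencing does not identify the active part. Do not assume either way for your diatom. Measure wild type, TetR alone and the fusions with and without ATc in three independent experiments. Whether TetR alone proves dark or bright, keep only the segments whose untreated signal significantly exceeds its own.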